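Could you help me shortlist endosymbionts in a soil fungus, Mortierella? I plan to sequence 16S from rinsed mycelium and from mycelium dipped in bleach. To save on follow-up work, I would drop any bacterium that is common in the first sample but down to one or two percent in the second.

Keep those bacteria. In the alga Cladocopium, a chlamydial symbiont shows that very pattern while living partly inside the cells, and your fungus might harbor something similar. Use taxon-specific fluorescence in situ hybridization on rinsed, unbleached hyphae, with an antisense probe as the control. Take confocal stacks of a few dozen positive hyphal segments, and count signals within them and on their walls in orthogonal views. Clear internal signal establishes residence, however large the drop. Until then, put each depleted taxon on the shortlist as closely associated, with its location unresolved.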